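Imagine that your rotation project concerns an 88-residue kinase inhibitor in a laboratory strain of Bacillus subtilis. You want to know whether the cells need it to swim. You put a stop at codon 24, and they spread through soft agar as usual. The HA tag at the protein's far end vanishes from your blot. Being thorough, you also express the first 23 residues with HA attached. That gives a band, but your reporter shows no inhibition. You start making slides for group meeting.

Before you type the word "dispensable," ask which molecule your mutant makes. It makes 23 residues with nothing attached, and you have never tested that molecule. Your first blot could not see it. Your fusion added nine residues, enough to upset how so small a peptide folds, binds or finds its place in the cell, and its band tells you only that it accumulates. The bare peptide could be working perfectly well. We know of this possibility from just one protein made from plasmids, so I cannot tell you how often it happens. I can tell you how to check.

First, list what the allele might translate, both the front fragment and anything from later in-frame starts.

Second, build a version that makes none of those products. You can stop it at codon 2, provided nothing starts downstream, remove all its in-frame starts, or delete it while preserving overlapping genes. Losing only the first start may still give you a shorter protein.

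Third, and this is the step to remember, assay your exact untagged mutant beside that null. Include wild type and an empty control, and keep the transcripts nearly identical so that you can separate peptide effects from RNA effects.

Fourth, take your normalized reporter readings and work out (null − mutant)/(null − wild type). Near zero, you have support for lost inhibition. Near one or above, your supposed knockout still works.

Fifth, believe a tagged fragment only when it acts like its untagged twin. Could you just move the tag or choose another? No, because those fusions might fail too.

Sixth, put the null in soft agar. If it swims normally, the protein is dispensable under those conditions. If it alone swims poorly, see whether the untagged fragment rescues it.

Until then, your slide should read, "Truncation at codon 24 caused no detectable swimming defect. The remaining peptide may be active, so the requirement is unresolved."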